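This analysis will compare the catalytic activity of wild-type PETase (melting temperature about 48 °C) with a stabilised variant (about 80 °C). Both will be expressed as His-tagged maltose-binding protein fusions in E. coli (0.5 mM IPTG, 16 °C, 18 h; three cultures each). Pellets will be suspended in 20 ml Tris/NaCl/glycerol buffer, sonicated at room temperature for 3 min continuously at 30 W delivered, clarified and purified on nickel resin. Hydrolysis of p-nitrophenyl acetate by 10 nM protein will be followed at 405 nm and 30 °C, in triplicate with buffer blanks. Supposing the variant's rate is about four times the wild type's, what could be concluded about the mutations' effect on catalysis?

Reading the rates as a measure of catalysis requires that 10 nM protein contain the same fraction of active enzyme in both preparations. Sonication might seem a harmless step because both samples share it, but its heat has to be counted. Delivering 30 W for 180 seconds supplies 5,400 J, and 20 ml of buffer takes roughly 80 J per degree. That is a rise of about 65 °C before losses. Even with considerable heat escaping, a sample starting at room temperature will probably reach 60–80 °C.

This is well above the wild type's melting temperature, while the variant may remain largely folded. Much of the wild type will unfold, and although clarification will remove large aggregates, the maltose-binding partner can keep misfolded enzyme soluble, and the His tag will still bind nickel. Inactive protein can therefore be counted in the 10 nM. If only a quarter of the wild type were active, two equally good catalysts would differ fourfold. Replicate cultures would repeat the same bias, and assaying at 30 °C would not reverse it.

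Both proteins should be prepared again using short pulses in an ice bath, keeping the lysate below about 10 °C, and their monomeric fractions compared in the assay. As planned, the fourfold difference would support no conclusion about improved catalysis, because it could arise entirely from the variant surviving extraction better.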